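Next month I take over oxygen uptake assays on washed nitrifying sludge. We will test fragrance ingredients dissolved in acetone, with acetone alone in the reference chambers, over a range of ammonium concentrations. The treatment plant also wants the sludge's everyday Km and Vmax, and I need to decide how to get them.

Normally I'd quote the reference chambers, but they describe sludge plus acetone. With washed Nitrosomonas europaea and Nitrosospira multiformis, 0.1% DMSO lowers both apparent constants by about a third despite good fits. Labs disagree on this, and it isn't established for acetone or sludge, so I'll check. I'll fix a tolerance, split independent samples, and run curves to saturation with and without acetone. Fragrances will be judged against acetone alone. The plant gets the solvent-free constants unless the confidence intervals for the Km change and the Vmax change both fit my tolerance.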